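Sequencing the gene gyrB is meant to reveal the proportions of bacteria in food. Broad primers also copy a related gene, parE, which supplies most of the reads for some species. Discard those reads as off-target, and these species look scarcer than they are.

Inpatient records are used to compare heart attack mortality between countries. Where emergency department deaths are billed as outpatient visits, some of the sickest patients never enter those records, and mortality looks too low.

In both cases, getting into the dataset depends on the thing being measured.

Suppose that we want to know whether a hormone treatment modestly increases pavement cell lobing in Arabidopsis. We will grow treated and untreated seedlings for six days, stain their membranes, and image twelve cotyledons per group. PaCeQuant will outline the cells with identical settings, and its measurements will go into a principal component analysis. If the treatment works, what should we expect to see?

Cells also face an entry requirement, which is that the software must outline them. When entry is harder at one extreme, groups that differ at that extreme look more alike.

| Part | Bacteria | Hospitals | Cotyledons |
|---|---|---|---|
| Selecting step | Read filtering | Billing | Segmentation |
| Left out | parE reads | Early deaths | Probably large, lobed cells |
| Understated | Some species | Mortality | Lobing |

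Which cells go missing is a particular fact about PaCeQuant, and the evidence is limited. Still, treated seedlings may well overlap with controls, making an active hormone seem inert.

Discarded reads can simply be added back, but missed cells have yet to be measured. Before accepting a null result, draw a diagonal across each image and, blind to treatment, outline every complete, in-focus cell touching it in ImageJ. Aim for 60 to 100 cells per group in each of two or three replicates. Estimate the treatment effect both ways, with plants as replicates. If detection depends on shape or the estimates disagree, use the semi-manual area, circularity and solidity.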